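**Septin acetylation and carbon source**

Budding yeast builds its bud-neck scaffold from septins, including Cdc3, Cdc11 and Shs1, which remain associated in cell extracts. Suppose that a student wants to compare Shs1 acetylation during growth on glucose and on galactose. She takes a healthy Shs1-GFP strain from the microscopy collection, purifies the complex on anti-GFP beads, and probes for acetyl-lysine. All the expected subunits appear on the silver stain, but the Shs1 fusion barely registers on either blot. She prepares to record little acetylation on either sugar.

Such blots can arise from the fusion itself. C-terminal GFP greatly reduces detectable Shs1 acetylation while allowing the complex to assemble, and even triple-HA appears to do so. The mechanism is unknown.

The student should leave Shs1 untagged and recover it through Cdc11-GFP. A 7.5% gel will separate it from Cdc3, and a strain lacking SHS1 will identify the band. For each sugar, she should divide that band's acetyl-lysine signal by the quantity of Shs1 recovered. Running her original preparation alongside will reveal how much signal the tag cost her.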